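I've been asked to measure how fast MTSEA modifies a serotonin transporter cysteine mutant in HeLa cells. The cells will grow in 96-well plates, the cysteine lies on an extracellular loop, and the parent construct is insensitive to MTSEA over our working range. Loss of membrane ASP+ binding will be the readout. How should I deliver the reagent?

Native cysteines would be most people's worry, but the insensitive parent disposes of that.

I am adding a chemical to whole cells and inferring reactivity from lost signal. That can mislead when something stands between chemical and target, because slow arrival looks like slow reaction. With cytoplasm-facing cysteines, even millimolar MTSEA can give partial inhibition until digitonin has been titrated high enough, with binding preserved. But that requires a membrane in the way, and my loop is bathed in the medium.

So I'll use intact cells, with no detergent titration. I'll add fresh MTSEA in buffer across a concentration series for five minutes, wash, and image with 10 µM ASP+. After subtracting the signal remaining with 10 µM fluoxetine, I'll normalise to untreated cells, fit the half-maximal concentration in molar units, and calculate k = ln(2)/(300 s × IC50).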